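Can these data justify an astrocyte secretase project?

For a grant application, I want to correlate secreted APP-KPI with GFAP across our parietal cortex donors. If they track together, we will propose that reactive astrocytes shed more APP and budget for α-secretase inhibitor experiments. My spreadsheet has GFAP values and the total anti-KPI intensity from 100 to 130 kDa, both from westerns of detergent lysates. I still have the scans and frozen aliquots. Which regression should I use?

Best answer: Rebuild the APP column first, because your correlation could arise without any change in shedding.

That window may include a roughly 100 kDa band unrecognised by sAPPα or sAPPβ antibodies, possibly APLP2 or immature APP. Support for this comes from a single antiserum, so test an aliquot. Use two-colour detection with anti-KPI and cleavage-specific anti-sAPPα, with anti-sAPPβ in neighbouring lanes. Identify the KPI band overlapping the upper sAPPα band, then remeasure only that band on your scans, blind to GFAP. Stop the box at the trough above the lower band, which gets its own column.

The corrected value is still pooled APP-KPI, as detergent lysates include full-length protein of similar mobility. Brain APP-KPI is mainly glial, so more glia could raise it along with GFAP.

For the shedding hypothesis, blot the donors for sAPPα and regress its normalised upper band on GFAP, allowing for age and post-mortem interval. If only APP-KPI tracks GFAP, you have little basis for the inhibitor budget. Neither blot can prove that astrocytes are the source.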